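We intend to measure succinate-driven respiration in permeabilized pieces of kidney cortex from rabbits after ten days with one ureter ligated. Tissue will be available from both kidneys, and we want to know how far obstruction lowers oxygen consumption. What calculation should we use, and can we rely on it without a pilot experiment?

A difference between two kidneys omits any change they share. Subtract the sham value from each, and you get:

Ligated − opposite = (ligated − sham) − (opposite − sham).

You can rely on this algebra, and on shams as the reference, without a pilot. The last term's size needs measuring. Opposite-kidney cortical mitochondria isolated from male BALB/c mice at day 14 lose about half their ADP-stimulated succinate respiration, but that is not established for your species, preparation or duration. Include day-ten sham rabbits and compare both kidneys with them on every endpoint.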